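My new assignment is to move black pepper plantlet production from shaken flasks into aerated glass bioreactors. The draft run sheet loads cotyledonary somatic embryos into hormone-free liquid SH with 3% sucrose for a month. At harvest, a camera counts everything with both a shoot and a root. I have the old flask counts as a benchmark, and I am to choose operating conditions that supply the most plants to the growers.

I could tune the airflow until the camera count matches the flasks and still lose around half the crop in pots. A different vessel leaves the embryos feeding on the same sucrose, which in pepper favours further budding, glassy tissue and flimsy taproots. The camera will accept those roots as readily as good ones.

Sugar therefore comes first. I will rewrite the conversion recipe with 30 g/L glucose in place of all sucrose, aiming for thick, branched roots that can go straight into soil. The cultures supplying the embryos still need their 1% sucrose.

What is known comes from flasks in one laboratory, so I will confirm it in at least three reactor runs per sugar, with matched loading and aeration. Each gets 25°C, 16-hour days and new medium after 15 days. At harvest I will inspect root thickness, laterals and glassiness myself, then pot and harden under humid covers for 15 days.

I will rank conditions by established plants divided by embryos loaded, and only then adjust the airflow.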